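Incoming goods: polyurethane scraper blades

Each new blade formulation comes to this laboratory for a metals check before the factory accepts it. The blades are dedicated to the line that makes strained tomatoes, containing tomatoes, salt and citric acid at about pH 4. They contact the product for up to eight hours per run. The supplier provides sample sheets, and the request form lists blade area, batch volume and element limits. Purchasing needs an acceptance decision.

1. Choose the simulant from the intended food. Elastomers that may contact dairy or alcoholic products need 50% ethanol alongside acid, because ethanol can reveal lead or nickel failures that acid misses. These blades handle only an acidic, water-based product, so use the ordinary test in 3% acetic acid alone.

2. Cut and weigh replicate coupons, then measure their total surface. Include the edges, since these release metals too.

3. Submerge each coupon in a separate polypropylene tube with 2 mL of acid for every cm². A fixed ratio allows the result to be scaled to the equipment.

4. Fill additional tubes with acid only, and carry them through incubation and preparation. These blanks reveal contamination and establish the quantification limits.

5. Incubate at 40 °C for 24 hours. This covers an eight-hour run, whereas the ten-day exposure is intended for contact beyond a day.

6. Remove, blot and weigh the coupons to record swelling. Analyse every extract regardless of weight change, because a stable weight does not demonstrate low release.

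7. Add ruthenium internal standard to each extract before diluting it tenfold with 3.5% nitric acid. Adding it first lets you correct errors in the dilution. Determine the listed elements by ICP-MS and calculate their concentrations in the undiluted extract.

8. Estimate the level in the product as extract concentration × (blade area in cm² ÷ batch volume in mL) ÷ 0.5 cm² per mL. This accounts for the different amounts of surface per volume in the tube and on the line.

9. Accept the formulation if every element meets its limit. Repeat marginal results with new coupons, since variation between pieces could alter the decision.

10. Record the acceptance as covering acidic, aqueous foods for contact of up to one day, so that the certificate matches what was tested.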